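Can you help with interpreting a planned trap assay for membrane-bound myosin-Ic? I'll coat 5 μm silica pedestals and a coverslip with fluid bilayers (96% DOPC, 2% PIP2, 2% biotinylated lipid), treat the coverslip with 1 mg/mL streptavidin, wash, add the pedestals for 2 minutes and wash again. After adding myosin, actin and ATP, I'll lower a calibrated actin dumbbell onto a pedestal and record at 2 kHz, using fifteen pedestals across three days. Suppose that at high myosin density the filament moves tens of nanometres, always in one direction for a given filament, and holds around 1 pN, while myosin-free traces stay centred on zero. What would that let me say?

The force you record passes from actin through myosin, the pedestal's bilayer and its streptavidin anchors to the coverslip, so I'd look at where it could be lost or imitated.

The pedestal is attached through mobile lipids, so it could wobble or creep. However, many streptavidin bridges should form at the contact, and a crowded patch resists rolling and sliding. More importantly, you measure the trapped beads. Pedestal motion would need to pull them tens of nanometres in a direction that stays fixed for each filament, whereas wobble has no preferred direction and drift knows nothing of actin polarity. Myosin-free traces alone don't exclude drift, since myosin supplies the coupling, but turning a dumbbell around should reverse the force if motors are responsible. A pedestal yielding to the motors would reduce the force you record. Tracking it by video would confirm that it stays put.

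Some motor movement will also be lost as PIP2 slips through the bilayer. A single freely diffusing anchor offers very little drag, roughly a thousandth of a piconewton or less at myosin-Ic speeds. Holding 1 pN therefore probably involves more than simple lipid drag, such as crowding, slowly diffusing patches or pulling partly away from the curved surface. A few motors stuck at silica defects could also contribute, although well-formed bilayers and consistent behaviour across fifteen pedestals would make that a less likely main source. Pedestals lacking PIP2 would test it directly. Myosin lost to the coverslip's PIP2 simply means that you can't infer motor number from the concentration added.

You could say that ensembles of membrane-bound myosin-Ic generate directed movement and sustain around 1 pN against an external load on these supported bilayers. Pedestal motion is an unlikely explanation. The result would not give you force per motor or establish which kind of resistance at the membrane bears the load.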